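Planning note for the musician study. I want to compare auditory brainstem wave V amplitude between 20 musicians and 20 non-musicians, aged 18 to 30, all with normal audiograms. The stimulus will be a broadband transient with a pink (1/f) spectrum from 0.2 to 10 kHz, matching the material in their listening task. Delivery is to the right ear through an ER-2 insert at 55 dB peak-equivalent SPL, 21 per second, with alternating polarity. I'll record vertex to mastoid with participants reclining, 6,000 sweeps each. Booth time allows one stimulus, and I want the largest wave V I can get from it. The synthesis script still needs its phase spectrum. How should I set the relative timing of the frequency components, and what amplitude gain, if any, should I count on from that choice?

Aligning all components in phase gives the sharpest sound, but the cochlea then delays the low frequencies. Typical delays are about 9 ms at 200 Hz, 4.5 ms at 1 kHz and under 2 ms at 10 kHz. That spread far exceeds the millisecond or two over which wave V contributions add well, which favours a rising chirp.

Could the pink spectrum remove the advantage? It puts equal energy in each octave, so it weights the delayed regions more than a white click does. The lowest frequencies may contribute little at this soft level, but even 1 to 8 kHz spans nearly 3 ms, leaving plenty to synchronize. Chirps can lose their advantage at high levels as excitation spreads, but 55 dB peak-equivalent SPL is only around 20 to 25 dB above typical click threshold. The ER-2 has adequate bandwidth, and an 8 ms sweep fits easily within your 48 ms period.

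The familiar gain of roughly 1.5 to 2 applies to stimuli with matched spectral levels, whereas you have fixed the peak. Your zero-phase pulse concentrates its energy into a fraction of a millisecond, while the chirp spreads it over several. At equal peak, the chirp should therefore carry roughly 10 dB more energy. That should help this close to threshold, although wave V grows much less than proportionally with sound pressure. Individual delay differences will give some of the benefit back.

Keep the pink magnitudes and use a rising chirp, low frequencies first. A standard delay model is τ(f) = 4.54 × f^(−0.436) ms, with f in kHz. Set the group delay to a constant minus τ(f), and integrate it over angular frequency, with a negative sign, to obtain the phase. Calibrate the finished chirp itself to 55 dB peak-equivalent SPL. I would expect around twice the wave V amplitude of the zero-phase version and plan on 1.5 times. I am confident of the direction, but only moderately sure of the size.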